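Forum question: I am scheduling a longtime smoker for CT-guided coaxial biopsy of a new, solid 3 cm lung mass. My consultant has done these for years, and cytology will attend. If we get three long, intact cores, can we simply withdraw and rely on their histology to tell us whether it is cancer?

Best answer: You could wrongly call a cancer benign. Cores miss about one in ten, even some with good tissue. A cell block from a post-core aspirate misses more alone, yet recovers half of those. It probably catches cells that skimpy or stray cores leave, whether through something special about suction or simply as one more sample.

If the patient is stable, aspirate through the introducer before withdrawing and put material in 10% formalin for a block. Count either specimen's malignancy as positive, and pursue the mass if both are negative.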